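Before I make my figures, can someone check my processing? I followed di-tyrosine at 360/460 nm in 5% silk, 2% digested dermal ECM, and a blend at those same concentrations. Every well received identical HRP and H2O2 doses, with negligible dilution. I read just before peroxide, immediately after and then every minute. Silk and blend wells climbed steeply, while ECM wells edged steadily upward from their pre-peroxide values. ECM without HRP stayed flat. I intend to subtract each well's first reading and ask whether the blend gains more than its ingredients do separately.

Subtracting a starting value works as long as the reaction leaves the background fluorescence where it was. Some digested ECM breaks that condition by dimming for about ten minutes after HRP and peroxide are combined, especially with more peroxide. Baseline-subtracted ECM curves then read too low, and they have to be zeroed at the bottom of the dip, with the drop reported separately.

Your ECM-only wells received both reagents and rose from the outset. Readings every minute would have caught such a dip, so your planned subtraction is adequate.

1. Use each well's pre-peroxide reading as F(0), since the addition barely changed the volume.
2. Calculate F(t) − F(0) across the whole time course for every well. Your HRP-free wells were flat, so there is no drift to account for.
3. Average the replicates to obtain S(t) for silk, E(t) for ECM and B(t) for the blend.
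4. Draw B(t) and S(t) + E(t) on the same axes. Show the variability of both, remembering that the sum carries uncertainty from each ingredient.
5. Judge any gap against that variability. If the replicates are wells from a single preparation, limit your claim to that preparation.
6. Verify gel formation by another method, such as inversion or rheometry. ECM can gain fluorescence without becoming a stable gel.

If the blend lies above the sum, say that it gained more fluorescence than its ingredients did separately. That alone does not demonstrate bonds between silk and ECM, because the reading does not identify which molecules were joined. Likewise, subtracting ECM from the blend would not necessarily isolate silk crosslinking.

Keep the ECM-only wells and the frequent early readings when you change the batch, concentration or peroxide dose, since the shape of that trace may change too. For this dataset, go ahead with your figures.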